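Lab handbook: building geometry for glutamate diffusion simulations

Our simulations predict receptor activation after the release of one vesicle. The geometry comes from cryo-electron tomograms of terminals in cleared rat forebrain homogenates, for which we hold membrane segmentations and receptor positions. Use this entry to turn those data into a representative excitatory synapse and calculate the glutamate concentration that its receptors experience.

Homogenization leaves some terminals joined to sealed postsynaptic compartments and others to open membrane fragments. The latter can have clefts around 30% wider than intact synapses. Early concentration scales inversely with cleft height, so using them could lower predicted glutamate by nearly a quarter.

1. Sort contacts as sealed, open or uncertain by tracing the whole postsynaptic membrane. A healthy-looking density cannot vouch for spacing.
2. Compare open and sealed widths within each preparation. Evidence for widening is slim, and it may be absent in purified terminals returned to saline.
3. Take the model height h from intact synapses, or from sealed contacts that match them. A pooled height would depend on how the tissue happened to break.
4. Subtract about 4–5 nm from distances between bilayer centers, because glutamate occupies only the gap.
5. Keep open contacts for receptor organization, since they are thinner and less crowded.
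6. Run the simulation with h. As a check on scale, N molecules spread over radius r give a number concentration of N/(πr²h).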